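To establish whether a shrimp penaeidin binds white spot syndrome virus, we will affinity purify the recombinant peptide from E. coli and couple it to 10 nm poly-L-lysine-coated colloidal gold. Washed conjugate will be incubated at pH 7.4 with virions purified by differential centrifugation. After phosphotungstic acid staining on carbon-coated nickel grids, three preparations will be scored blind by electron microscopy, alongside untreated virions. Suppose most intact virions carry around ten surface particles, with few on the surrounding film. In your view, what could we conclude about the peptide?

The obvious reading is that the penaeidin binds the viral surface. Around ten particles per virion against a nearly empty film is clear enrichment, and blind scoring of three preparations would make it credible.

However, the gold could produce that picture without any peptide. Poly-L-lysine is strongly positively charged at pH 7.4, and gold coated with it is itself used to label negatively charged biological surfaces. A viral envelope is likely to offer many such sites. Coupling a penaeidin, which is also cationic, is unlikely to remove that attraction. The clean film shows only that the conjugate prefers virions to carbon, and washing removes free peptide while leaving the coating in place. Untreated virions receive no gold, so they cannot reveal which part of the conjugate is sticking.

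The experiment needs virions incubated with the same gold, at the same particle concentration, both without peptide and carrying an unrelated protein of similar size and charge with any purification tag included. Substantially heavier labelling with penaeidin, reduced by excess free penaeidin but not by the control protein, would support specific binding. Detecting bound, unconjugated peptide with an antibody and blocked immunogold, alongside a no-peptide control, would avoid the polylysine altogether.

As designed, the result would establish that the conjugate attaches to virions, but whether the penaeidin binds them would remain unanswered.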